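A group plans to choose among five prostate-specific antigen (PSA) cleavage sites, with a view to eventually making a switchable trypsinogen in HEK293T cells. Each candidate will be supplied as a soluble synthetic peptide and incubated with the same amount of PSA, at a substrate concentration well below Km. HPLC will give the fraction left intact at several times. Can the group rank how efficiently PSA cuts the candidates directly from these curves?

Fit each disappearance curve to a single exponential and rank the rate constants. The justification follows from what produces the signal.

At substrate concentration S well below Km, with constant active PSA concentration E,

−dS/dt = (kcat/Km) × E × S.

Integration gives

ln(S/S₀) = −kt, where k = (kcat/Km) × E.

Because E is shared, the ratio of two fitted constants equals the ratio of their cleavage efficiencies.

A zymogen assay has more terms. Its signal depends on the amount of protein, the fraction cleaved and the activity of the cleaved product. In trypsin-family zymogens secreted from mammalian cells, putting a new site in place of trypsinogen's acidic propeptide can depress that signal and make a good site look bad. A weak site then deserves a retest with the segment upstream.

Here the substrates are synthetic peptides, and HPLC measures their cleavage directly. No secreted scaffold or released enzyme enters the equation, so the propeptide matters only later, when the zymogen is built. Confirm that the peptides are stable without PSA, calculate k/E, and rank the five as planned.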